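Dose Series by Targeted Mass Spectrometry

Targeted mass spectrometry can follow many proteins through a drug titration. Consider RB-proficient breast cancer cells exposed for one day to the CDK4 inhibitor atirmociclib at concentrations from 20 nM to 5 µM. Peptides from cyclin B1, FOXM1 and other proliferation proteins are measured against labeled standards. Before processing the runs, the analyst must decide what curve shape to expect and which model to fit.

Proliferation proteins report where cells stop in the cycle. Cyclin B1 and FOXM1 are scarce in G1 but plentiful in G2/M. At a few micromolar, atirmociclib probably reaches other CDKs, such as CDK1 or CDK2, and can hold cells in G2/M. Expect several proteins to fall, bottom out and partly recover, a shape that an ordinary sigmoid conceals. Compare your doses with the compound's whole CDK profile, and let each fitted curve turn upward. Because this explanation rests on correlation, check high doses with DNA-content analysis and RB-deficient cells before crediting CDK4.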